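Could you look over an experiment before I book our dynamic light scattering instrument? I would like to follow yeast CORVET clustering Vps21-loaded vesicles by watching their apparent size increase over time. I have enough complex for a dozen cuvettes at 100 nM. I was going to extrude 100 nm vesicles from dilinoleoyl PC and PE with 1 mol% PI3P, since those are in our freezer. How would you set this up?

Raise PI3P to 10 mol% and put it in a complete dilinoleoyl vacuole mimic. You need both changes. Your planned PI3P is roughly tenfold too low for efficient CORVET tethering, and PC/PE remains a poor support even after that is corrected. Light scattering depends on the same membrane bridging as a pelleting assay, so good protein could give you a nearly flat trace.

For every 100 nmol of lipid, mix 10 nmol long-chain PI3P, 37.6 PC, 18 PE, 4.4 PS, 2 PA, 18 soy PI, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. Buy the PC, PE, PS and PA as dilinoleoyl species, and pick a dye your laser does not excite.

Extrude as planned and load one prenylated Vps21 per 1,000 lipids with GTP. Record a baseline, add CORVET, and compare the size increase with buffer-only and Rab-free cuvettes.

This advice rests on sparse evidence from sedimentation assays. Use spare cuvettes to check lower PI3P levels against 10 mol%, replacing the omitted PI3P with PC.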